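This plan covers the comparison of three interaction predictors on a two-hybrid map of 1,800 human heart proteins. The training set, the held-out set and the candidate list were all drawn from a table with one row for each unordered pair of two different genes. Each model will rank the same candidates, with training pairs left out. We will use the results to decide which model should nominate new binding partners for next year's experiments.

Pooled rankings mislead when they include proteins paired with themselves, because homodimers are so much denser than other interactions that a model can lead by favoring them. Here every row joins two different genes, in training, testing and ranking alike. No model can earn credit from a self-pair, so there is no diagonal to mask or score separately. We will compute precision among the top 200 candidates and the area under the precision-recall curve as usual, compare both with a degree-product baseline, and send the best model's list for testing.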